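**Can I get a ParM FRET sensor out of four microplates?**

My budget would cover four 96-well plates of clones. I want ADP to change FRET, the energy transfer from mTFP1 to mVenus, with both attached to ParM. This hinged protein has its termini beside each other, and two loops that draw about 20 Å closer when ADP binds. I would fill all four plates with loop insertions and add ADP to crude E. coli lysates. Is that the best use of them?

Give two plates to terminal fusions, with one fluorescent protein at each end of ParM. That design makes a working ADP sensor and yields more candidates in bacterial screening than insertion into those loops. FRET depends on orientation as well as distance, so selecting only the sites that travel farthest would miss it. The reason for the loops' poorer yield is still unexplained.

1. Cross native mTFP1 and four circular permutants with native mVenus and four circular permutants. Permutants have relocated chain ends, so they attach differently. Use these same 25 pairs for both designs.
2. Desalt the lysates, because the bacteria's own nucleotides can saturate the sensor before you add anything.
3. Read equal numbers of clones with and without ADP at fixed pH. Acidity alone raises the terminal ParM sensor's donor-to-acceptor ratio, so match the pH of your ADP stock to the buffer.
4. Keep clones whose donor and acceptor peaks reproducibly shift in opposite directions, whether FRET rises or falls. In solution, the terminal sensor's ratio rises by up to about 10%, so do not demand a dramatic change.
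5. Purify the best and retest them alongside a mutant that cannot bind ADP. If it responds, fix the assay before continuing. If neither library responds, check binding and change sites.
6. Try three, five and seven residues for each linker in the best clones. Polyproline linkers bring no clear further gain in the terminal ParM fusion.
7. Measure donor lifetime to confirm a reversible FRET change.
8. Titrate ADP, competitors and mixtures, then recalibrate in your intended samples. Include ATP, which also triggers the purified terminal sensor and abolishes its ADP response at about 50 μM.

Spend your remaining effort on insertions if they respond better. If the terminal fusions match or beat them, develop those.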